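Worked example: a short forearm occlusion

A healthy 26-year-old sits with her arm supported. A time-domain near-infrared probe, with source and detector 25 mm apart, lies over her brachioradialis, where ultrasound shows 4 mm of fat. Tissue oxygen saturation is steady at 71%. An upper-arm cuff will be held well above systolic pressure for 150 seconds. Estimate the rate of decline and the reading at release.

A desaturation rate reflects the instrument as well as the tissue. Time-domain readings in this configuration typically fall about 4 percentage points per minute, whereas a clinical continuous-wave oximeter may fall two to three times faster. Greater depth sensitivity does not guarantee a steeper trace, and oxygen-consumption calculations ignore how the device samples and fits tissue. Use the instrument-matched rate:

Minimum = baseline − rate × duration = 71 − 4 × 2.5 = 61%.

This assumes a steady decline. Because the rate has limited supporting evidence, verify it by fitting the first minute of pilot recordings.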